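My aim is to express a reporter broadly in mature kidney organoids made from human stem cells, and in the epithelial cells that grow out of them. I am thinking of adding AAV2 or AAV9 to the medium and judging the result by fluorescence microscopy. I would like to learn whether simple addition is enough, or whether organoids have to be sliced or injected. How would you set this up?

A quick trial with those vectors would probably persuade you that intact organoids cannot be labelled from the medium, and that would be wrong. AAV2 labels them faintly and AAV9 gives no visible signal, but at the same dose AAV6 lights up almost the whole organoid. Thickness alone cannot explain this, since in monolayers AAV6 labels nearly every cell, AAV2 about a tenth and AAV9 hardly any. Whether or not receptor preference is responsible, the first thing to change is the vector.

Suspend the organoids intact, one per well, in a low-adhesion 96-well plate. Add AAV6 to the medium at 100,000 vector genomes per cell, treat the outgrowths likewise, and image at 72 hours beside untransduced controls. These conditions work, though you may be able to improve on them. Section and co-stain if you need the core or a particular cell type. Organoids from another differentiation protocol could respond differently, so run a few matched AAV2 and AAV9 wells before buying in bulk. Begin with AAV6 and leave the organoids whole.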